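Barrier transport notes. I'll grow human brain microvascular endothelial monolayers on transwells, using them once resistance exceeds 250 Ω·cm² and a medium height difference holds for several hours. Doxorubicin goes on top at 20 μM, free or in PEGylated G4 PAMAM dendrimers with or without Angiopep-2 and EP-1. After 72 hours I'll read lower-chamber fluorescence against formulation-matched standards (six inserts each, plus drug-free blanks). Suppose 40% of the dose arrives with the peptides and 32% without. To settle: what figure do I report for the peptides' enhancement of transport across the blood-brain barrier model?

If your figure turned out wrong, the likeliest reason would be that the barrier you qualified no longer existed when you sampled. Resistance and the height test are checked before dosing, the blanks never meet doxorubicin, and the standards only calibrate fluorescence. None of them sees what the drug does to the monolayer.

That damage is very likely here. Doxorubicin injures endothelial cells at around micromolar concentrations or below over a few days, and you are applying 20 μM for 72 hours. Dendrimer loading may slow exposure, but release of just a tenth gives 2 μM, and internalized carrier delivers drug too. Arrival of 32% without targeting is consistent with substantial leakage. Nor would the damage necessarily cancel between groups: peptides that increase uptake could kill the cells sooner, opening the filter earlier and producing your entire eight-point difference without any extra transcytosis.

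Fluorescence could also mislead, because doxorubicin is often quenched in a carrier and brightens on release, which fresh matched standards would miss. Extracting samples and standards to free the drug would fix that, but would not rescue a damaged barrier.

I would report no barrier transport enhancement from this design. The arithmetic gives 1.25-fold, or eight percentage points, but that describes accumulation across a probably disrupted monolayer. Instead, sample over roughly one to four hours at a dose shown to spare the cells, or use labelled drug-free dendrimers. Check resistance, a spectrally distinct paracellular tracer and viability in the treated inserts at the end, include cell-free filters, and report the ratio of apparent permeabilities over the interval when the barrier stayed intact.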